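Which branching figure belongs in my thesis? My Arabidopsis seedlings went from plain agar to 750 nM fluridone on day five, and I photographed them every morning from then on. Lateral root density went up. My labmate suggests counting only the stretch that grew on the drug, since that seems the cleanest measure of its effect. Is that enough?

Your seedlings already had five days of root when they met the drug, and that tissue responds too. It makes extra laterals, apparently because auxin rises temporarily, whereas later growth makes far fewer. Your labmate's count would discard the increase, and totals could cancel it out.

Locate each tip in the transfer photograph and follow laterals above and below that position through the series. Plot both counts, with segment lengths, against the corresponding solvent controls, looking especially at days three to four. An excess above that position is real branching, however short the root.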